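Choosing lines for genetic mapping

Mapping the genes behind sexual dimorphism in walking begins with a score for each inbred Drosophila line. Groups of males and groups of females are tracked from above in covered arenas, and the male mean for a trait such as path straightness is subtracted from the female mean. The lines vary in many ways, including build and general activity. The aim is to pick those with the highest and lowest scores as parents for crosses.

Collect the scores under a 3 mm ceiling. At 2 mm, expect female locomotion to shift nearly one and a half times as far as male locomotion, so you might end up mapping sensitivity to confinement. A 2.5 mm compromise is untested, and preventing identity swaps gains little because single-sex video means largely tolerate them. Calculate scores from those means, separately for edge and centre, as overall values can conceal distortions. The evidence covers only one strain, so retest candidate parents at a second height and check that their ranking holds before crossing.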